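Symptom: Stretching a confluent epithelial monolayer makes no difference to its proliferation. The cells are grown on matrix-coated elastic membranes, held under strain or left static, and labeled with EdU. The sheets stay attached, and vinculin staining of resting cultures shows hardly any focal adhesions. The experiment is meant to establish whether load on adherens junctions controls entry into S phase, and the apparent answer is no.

Repeat the comparison with focal adhesion kinase (FAK) inhibited before and throughout stretch, treating the static chambers identically. The membrane pulls on cells through their matrix adhesions, which can activate FAK and promote proliferation enough to cancel inhibition from the junctions. Sparse focal adhesion staining at rest does not exclude this.

1. Prepare paired static and stretched chambers for four groups: vehicle, inhibitor, inhibitor with control knockdown, and inhibitor with α-catenin knockdown. The knockdowns need the inhibitor because there may otherwise be no effect to abolish.
2. Grow the cells at confluent density for about 40 hours in normal-calcium medium, such as DMEM with 10% serum.
3. Add PF-573228 two hours before stretch and leave it in. Begin at 10 µM, then titrate to the lowest dose that blocks stretch-induced FAK phosphorylation while preserving attachment and measurable proliferation.
4. Hold 20% uniaxial stretch for six hours, then add 10 µM EdU for two more hours without releasing it.
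5. Stain parallel chambers for FAK phosphorylated at Tyr925 and image the basal plane. Confirm that stretch raises the signal and the inhibitor prevents the rise.
6. For each group in each experiment, calculate R = stretched EdU-positive fraction / matched static fraction. Compare log R between groups across at least four independent experiments.

Masking predicts R near one with vehicle, below one with inhibitor alone or with control knockdown, and near one again with inhibitor plus α-catenin knockdown. If neither FAK nor proliferation responds, check that strain reaches the cells. If it does and FAK stays unchanged, the inhibitor may be unnecessary.

The evidence for cancellation is narrow, and results differ between labs, so confirm it with a second way of blocking FAK. Establish the direction in your own cells too, because junctional load promotes proliferation in some epithelia.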